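A zebrafish biologist would naturally assume that repair begins when damage ends, and add a label for dividing cells after washing out a day-long drug treatment. But sensory hair cells can then regenerate with no extra labelling, probably because their precursors replicated their DNA before the washout.

Waiting also misleads those who study monkey blood. To see interferon inside stimulated cells, they block its export. Sooty mangabey cells respond quickly and soon quieten, so a block delayed for eight hours can make them seem defective. In both fields, the cells get to work before the recording starts.

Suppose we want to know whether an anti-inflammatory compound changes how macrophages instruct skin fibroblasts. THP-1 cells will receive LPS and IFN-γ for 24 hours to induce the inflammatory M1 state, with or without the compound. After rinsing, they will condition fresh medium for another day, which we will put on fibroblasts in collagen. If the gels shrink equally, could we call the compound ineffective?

Here too, collection begins a long time after the stimulus. The rinse discards the early M1 burst of TNF-α, IL-1β and IL-18, much as the delayed block lets interferon escape. That loss can conceal even the differences between macrophage subsets. A compound that suppressed the burst could therefore look inert, and equal shrinkage would speak only for the second day's secretions.

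The fish and blood experiments can be fixed by acting earlier, but first-day medium carries stimulants that alter gel shrinkage, and here the compound too. Instead, measure its secreted factors in at least three batches each of treated and untreated cells. Assemble both profiles from recombinant proteins in fresh medium, with equal serum and no stimulants or compound. Check that putting those additives back recovers each original medium's effect. Then compare the additive-free mixtures at 24, 48 and 72 hours to learn whether the compound's changes to those factors matter to fibroblasts.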